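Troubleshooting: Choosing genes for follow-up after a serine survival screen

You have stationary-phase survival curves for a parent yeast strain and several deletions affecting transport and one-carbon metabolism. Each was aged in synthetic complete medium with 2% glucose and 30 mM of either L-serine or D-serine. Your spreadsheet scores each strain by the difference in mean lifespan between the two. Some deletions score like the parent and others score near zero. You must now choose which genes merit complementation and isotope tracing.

A shortlist taken straight from these scores could discard relevant genes and misclassify others. D-serine can itself extend lifespan at 30 mM, so a score near zero may mean that both isomers help equally or that neither helps. A normal score is also inconclusive, because high doses can conceal a requirement. The putative mitochondrial serine transporter Fsf1, for example, matters for the benefit at about 5 mM but is largely dispensable at 30 mM.

Rebuild the ranking before committing to follow-up work.

1. Rerun every strain with its own untreated group. Some deletions already live longer, so the parent cannot supply their baseline.

2. In the parent, test both isomers at 5, 10, 20 and 30 mM. Expect only L to help at the lowest dose. From about 10 mM, expect a smaller D benefit that levels off while the L benefit keeps rising. Verify this locally, because support for the pattern is limited to one strain and medium.

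3. Test the deletions at a dose where only L helps the parent, and then at higher doses. This step and the untreated groups do the most to correct the shortlist.

4. For every strain and dose, replace the single score with total benefit (L minus untreated), control activity (D minus untreated) and stereospecific advantage (L minus D). Attach confidence intervals to all three.

5. Include glucose restriction for each deletion. A strain that responds to restriction but not to serine is still capable of living longer.

6. Check auxotroph rescue, medium pH and acetic acid separately, and include an osmolarity-matched group. These help narrow the explanation, but failed rescue and unchanged pH cannot certify D-serine as inactive. Its mechanism remains unknown.

7. Prioritize genes whose deletion removes the low-dose L benefit while preserving the response to glucose restriction. Keep them even if extension returns at 30 mM, and perform the complementation and tracing at the dose where the dependence appears.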